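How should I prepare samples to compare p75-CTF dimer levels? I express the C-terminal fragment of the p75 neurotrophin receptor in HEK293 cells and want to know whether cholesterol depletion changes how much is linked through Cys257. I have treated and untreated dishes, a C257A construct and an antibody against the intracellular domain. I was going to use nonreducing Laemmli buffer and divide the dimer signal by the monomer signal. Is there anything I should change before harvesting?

**Best answer:** Yes, put 1% β-mercaptoethanol (about 140 mM) in the sample buffer for every lane. With no reductant, this fragment can smear and show little monomer, probably because it is caught in aggregates. Your denominator shrinks, inflating the ratio by an unknown amount. The transmembrane disulfide tolerates enough reductant to clear that smear, although the usual 5% risks breaking it.

Lyse cold with protease inhibitors and 10 mM iodoacetamide, which limits new disulfides but may not prevent smearing. Give all tubes the same heating and time in buffer. Don't swap in DTT, since even 20 mM can reduce purified dimer.

The 1% figure rests on one laboratory's experience, so first run a single lysate at 0%, 1% and 5%, with empty lanes between them. You want clear monomer at 25–30 kDa and surviving dimer near 50 kDa. Go lower if the dimer vanishes, or slightly higher if smear remains. Check that full reduction and C257A each eliminate the dimer.

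Report the concentration, and compare ratios only between identically prepared samples.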